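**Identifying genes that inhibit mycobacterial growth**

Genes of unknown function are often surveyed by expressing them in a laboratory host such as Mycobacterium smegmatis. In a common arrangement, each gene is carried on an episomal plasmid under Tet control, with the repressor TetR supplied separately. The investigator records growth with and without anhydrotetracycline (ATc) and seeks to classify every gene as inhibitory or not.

Induction alone can undercount inhibitors. Some repression may survive even abundant ATc or lowered TetR, holding a protein beneath its effective level. Every construct should therefore also be transformed into cells lacking TetR, where failure to form colonies is the more sensitive readout.

Use equal DNA amounts and one cell batch, with empty vector, known inhibitor and no-DNA controls. Confirm that the same preparations transform uninduced TetR cells normally. Relative efficiency is the construct's colonies per microgram divided by the empty vector's in the same host. Expect inhibitors near or below 0.001, whereas values around 0.1 are unconvincing. Because these guides have a narrow basis, adjust a starting cutoff of 0.01 using independent repeats.

A gene is inhibitory if either assay is reproducibly positive. It is non-inhibitory, at the expression achieved, only if it tolerates induction and transforms and grows normally without TetR. Verify negatives by sequencing the recovered promoter and insert, and important ones by Western blot. The transformation assay cannot distinguish death from arrest, and does not directly suit vectors that encode their repressor or require an activator.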